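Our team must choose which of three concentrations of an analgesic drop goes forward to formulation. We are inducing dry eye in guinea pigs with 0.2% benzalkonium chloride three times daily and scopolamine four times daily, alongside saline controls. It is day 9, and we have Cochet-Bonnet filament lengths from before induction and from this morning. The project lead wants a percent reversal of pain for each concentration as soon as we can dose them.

Begin with what produces a reading. A longer filament presses more gently, so sensitization lengthens the threshold, whereas acute injury can shorten it.

Let C, V and T be same-day mean lengths for saline controls, vehicle-treated model animals and drug-treated model animals. Excess sensitivity is V − C, and the drug removes V − T, giving:

Percent reversal = 100 × (V − T) / (V − C).

This describes analgesia only when V exceeds C. Around day 10, these corneas are injured and almost numb, so the denominator is negative and the ranking could favor the wrong concentration. By day 21, under unchanged dosing, ulcers have mostly healed and the denominator is positive, at roughly 20 mm.

The schedule follows from this. Continue induction under veterinary monitoring and take the baseline on day 21. Randomize once edema and ulcers have largely cleared, dryness persists and sensitivity exceeds control values. Treat on days 22–35, maintaining both inducing agents. Always use concurrent V, since it tends to climb toward the 60 mm ceiling. Finally, damage also lowers T, so credit no concentration that worsens the cornea.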